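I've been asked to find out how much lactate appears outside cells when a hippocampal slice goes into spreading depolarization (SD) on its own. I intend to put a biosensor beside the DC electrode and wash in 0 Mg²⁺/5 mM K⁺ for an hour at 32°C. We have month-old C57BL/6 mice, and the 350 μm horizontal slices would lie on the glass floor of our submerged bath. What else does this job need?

That glass floor is my problem, because solution only passes over the top of the tissue. I'd get SD in roughly one slice in five. With flow underneath as well, I can expect four in five.

Borrowing young rats wouldn't help. Even when perfused on both sides, their slices give seizure-like events and seldom if ever SD. Species and chamber largely settle whether my sensor has anything to measure.

I'll keep the mice, mount the slices in a dual-flow chamber at 5–7 mL/min, and record the full hour.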